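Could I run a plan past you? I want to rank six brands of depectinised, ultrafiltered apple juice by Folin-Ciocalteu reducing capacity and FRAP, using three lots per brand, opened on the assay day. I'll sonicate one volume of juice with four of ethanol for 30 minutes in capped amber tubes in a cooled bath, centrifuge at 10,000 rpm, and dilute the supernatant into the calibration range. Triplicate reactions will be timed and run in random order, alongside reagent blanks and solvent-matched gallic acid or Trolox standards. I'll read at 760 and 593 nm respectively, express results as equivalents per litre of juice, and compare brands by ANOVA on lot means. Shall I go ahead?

Much depends on what you intend the numbers to mean. Folin-Ciocalteu reagent and FRAP both respond to ascorbic acid, which some manufacturers add to apple juice, so a fortified brand could come top despite containing few phenolics. That would undermine a ranking of phenolic content. You are ranking reducing capacity, however, and ascorbate is a legitimate part of that. The smaller response from sugars in the alkaline Folin reaction falls under the same reasoning, although it may help make the two rankings differ.

The ethanol step could be troublesome in cloudy juice, where roughly 80% ethanol would precipitate pectin and could carry bound procyanidins into the pellet, with losses differing between brands. Your juices are depectinised and ultrafiltered, so little of that material remains. Chlorogenic acid, other small phenolics and ascorbate should stay dissolved. For the same reason, the exact centrifugal force is unlikely to affect the result. Sonication could promote heating and oxidation, but cooling, capped amber tubes and the juice's acidity should limit losses, and processing should have removed or inactivated most polyphenol oxidase. Opening the packs on the assay day helps too.

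Ethanol can also alter colour development or cause haze with the carbonate in the Folin reaction. Dilution into range and then into the reagents should leave it low enough to avoid haze, and your solvent-matched standards cover its effect on the response. Diluted clear juice absorbs very little at 593 or 760 nm, so reagent blanks are adequate. Some phenolics keep reacting slowly in FRAP, but fixed timing makes the readings comparable, and lot means are the right unit for comparing brands.

Go ahead as planned. I am fairly confident that the risk of the preparation or assay chemistry distorting your ranking of reducing capacity is low.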